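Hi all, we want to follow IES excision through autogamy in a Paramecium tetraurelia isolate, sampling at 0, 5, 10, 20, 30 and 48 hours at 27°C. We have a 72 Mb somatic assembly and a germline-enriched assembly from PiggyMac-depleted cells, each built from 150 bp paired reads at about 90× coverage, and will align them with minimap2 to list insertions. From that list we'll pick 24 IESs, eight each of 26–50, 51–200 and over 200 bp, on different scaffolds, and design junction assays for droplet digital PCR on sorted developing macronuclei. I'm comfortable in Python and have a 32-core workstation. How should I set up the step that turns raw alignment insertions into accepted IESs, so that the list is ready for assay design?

The tempting route is to take each insertion from the CIGAR string and test its ends for TA. In the cell, PiggyMac cuts at a TA on each side, and repair leaves one TA in the somatic junction. The aligner, though, sees only two strings. Wherever the boundaries repeat, several gap placements score equally, and it has no reason to choose the biological one. Every IES has at least that TA repeat, and matching adjacent bases extend the ambiguity. A literal test at the reported coordinates could therefore reject many real IESs.

Would accepting any nearby TA solve that? No, because in such an AT-rich genome almost anything would pass. The placement has to reconstruct exactly the same sequences, which you can test by sliding the gap one base at a time while the base leaving one end equals the base entering the other.

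I also wonder about old macronuclear DNA in the depleted sample, which could make the assembler choose the excised form, and about short reads failing across long, repetitive IESs. Both mainly cost you candidates, and you need only 24 from tens of thousands, so neither calls for a new assembly. Misassembly or variable excision matters more, since either could spoil a chosen assay, but your 90× reads let you check those cheaply.

So I would align the germline assembly as query to the somatic reference with minimap2 using `-cx asm5 --cs`, and extract insertions of at least 26 bp with uniquely aligned flanks. Enumerate all equivalent placements of each. Accept it if one gives a segment that begins with TA and is immediately followed by TA, so that deleting it reproduces the somatic sequence with a single TA. Count length with one TA included. If several placements qualify, keep them in one record, using the loose TAYAGYNR end consensus only to rank them, since they yield the same product. Export the coordinates, size class, both retained junctions and the excised junction.

Before ordering the 24 assays, map the reads to those junctions, requiring germline support at both ends and one clean somatic product. I am confident this will give you a list fit for design.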